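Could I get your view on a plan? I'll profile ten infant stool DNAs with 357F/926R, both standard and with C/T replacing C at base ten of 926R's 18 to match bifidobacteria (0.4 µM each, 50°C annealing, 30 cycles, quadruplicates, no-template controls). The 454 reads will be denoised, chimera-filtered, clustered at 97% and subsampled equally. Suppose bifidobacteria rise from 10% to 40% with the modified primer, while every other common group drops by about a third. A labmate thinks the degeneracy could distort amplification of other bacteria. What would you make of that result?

The obvious reading is that standard 926R under-amplifies bifidobacteria and the added T variant recovers them. Could the degeneracy also be distorting everything else? It does halve the concentration of the original primer sequences, and it could favour other taxa that share the mismatch. If either effect mattered, though, I'd expect the other groups to shift unevenly, depending on their binding sites.

So what would happen if only bifidobacteria changed? Everything else would go from 90% of the reads to 60%, meaning each group falls by exactly a third. That's what you describe. A group at 30% becomes 20%, one at 15% becomes 10%, and their ratio is untouched. You can display this by removing the bifidobacterial reads and renormalising, after which the paired profiles should nearly coincide.

The straightforward reading holds. The modified primer improves bifidobacterial recovery about sixfold relative to the rest (from 10:90 to 40:60), and the uniform drop comes from proportions having to sum to 100%, with no sign of distortion among the other common groups.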